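Neighbouring slices of the same bird tissue can disagree about how many malaria parasites it holds. Probes for individual species, added together, sometimes label fewer than one probe for the whole genus, possibly because RNA folding obstructs them. Ordinary positive controls give no warning.

My other reading concerns counting gene copies by PCR. A copy with an altered primer site fails to amplify, so the count lands neatly one too low, every time. Different primers reveal it. In both cases, a method's blind spot shows only when something with different preferences examines the same material.

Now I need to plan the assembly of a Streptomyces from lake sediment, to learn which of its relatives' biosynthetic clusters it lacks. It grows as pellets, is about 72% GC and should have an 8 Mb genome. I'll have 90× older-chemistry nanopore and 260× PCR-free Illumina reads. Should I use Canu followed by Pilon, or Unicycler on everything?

I too would be trusting a method's silence, when sequences that it recovers badly are silent anyway. Unicycler's Illumina graph corresponds to the species probes or the lone primer pair. At extreme GC it can lack whole clusters, probably because of library bias, and I would record false absences. The nanopore reads could be my second opinion, but there is a difference: merely collecting them isn't enough, since Unicycler uses them mainly to resolve the existing graph. They need their own assembly.

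So Canu comes first, followed by Pilon to correct indels that disrupt gene prediction. Labs disagree about hybrid losses, and some find very little missing at 30–68% GC, so I'll also run Unicycler and measure the difference. I'll annotate both and match clusters by nucleotide alignment. For each cluster still missing, I'll map raw long reads to a relative carrying it, and write "absent" only if there is no cluster-specific coverage.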